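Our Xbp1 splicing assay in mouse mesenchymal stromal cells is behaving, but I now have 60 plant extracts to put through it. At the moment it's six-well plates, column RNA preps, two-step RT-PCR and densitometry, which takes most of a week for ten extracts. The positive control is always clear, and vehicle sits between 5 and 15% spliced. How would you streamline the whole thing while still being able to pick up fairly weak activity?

I'd move to 96-well plates, direct lysis and one-step RT-qPCR, keeping the gel for confirming hits. All 60 extracts at two concentrations fit on two plates with controls, so three independent runs should take about two weeks.

- Seed about 5,000 to 10,000 cells per well 24 to 48 hours ahead, and fill the outer wells with PBS if evaporation is a problem, adding a third plate. Replating can briefly raise splicing in some fast-spreading cells. Yours may differ, but before shortening the wait, check untreated wells over the first day against an undisturbed culture.
- Try 10 and 50 µg/mL, with DMSO matched at 0.25% or less. Add extracts as concentrates without changing the medium, and use your established time point.
- Scatter eight vehicle wells across each plate, plus your usual positive control and a low dose that gives only 20 to 25% splicing. That weak control tells you whether you could see a weak hit.
- Wash with cold PBS and lyse in a Cells-to-Ct type reagent with DNase. Keep lysate to about 10% of the reaction, since plant polyphenols inhibit RT and PCR.
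- Measure spliced and total Xbp1 with a validated junction-specific assay for the spliced form. Their ratio corrects for input, and a late total Xbp1 Ct flags toxicity or inhibition.

Before screening, run one pilot plate of vehicle and a positive-control titration, checking a few matched wells by your old method. If the weak control separates cleanly from vehicle, go ahead.

Your 5 to 15% baseline is normal, but that spread could hide weak activity, so normalise within each plate and keep confluence and time since plating and feeding constant. Call hits at about three robust standard deviations above vehicle in at least two runs, then confirm with a dose response, a viability assay and column-purified RNA. I wouldn't pool extracts, because one toxic extract can mask its neighbours.

If qPCR is too expensive, use the same lysates for one-step endpoint RT-PCR and a multichannel-loaded gel. If you also want inhibitors, add a duplicate set challenged with a half-maximal dose of your stressor.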